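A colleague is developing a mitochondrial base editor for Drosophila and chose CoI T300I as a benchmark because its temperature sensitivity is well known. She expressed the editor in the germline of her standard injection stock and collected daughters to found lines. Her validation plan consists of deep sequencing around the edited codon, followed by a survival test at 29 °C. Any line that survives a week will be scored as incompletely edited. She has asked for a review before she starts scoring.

This scoring rule could reject perfectly edited lines. An editor changes its target but leaves the rest of the mother's mitochondrial haplotype in place, and T300I's effect depends on that haplotype. Heat lethality requires leucine at position 109 of CoIII, a separate mitochondrial gene. Proline at that position gives essentially normal survival and is the usual residue in laboratory stocks, including the w1118 tested. Neither the health of unedited flies nor deeper sequencing of CoI distinguishes the two.

She should first compare her injection stock's entire mitochondrial coding sequence with that of the original mutant or its parent. If her stock encodes proline, she should find a closely matching culture homoplasmic for leucine and cross its females to editor-bearing males. Every later generation must descend through those females, since backcrossing to leucine males transfers no mtDNA.

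She should then verify homoplasmy at both positions, check for unintended edits, and pilot survival beside unedited donors in the same nuclear background. Editing efficiency should be judged from sequence. Any fully edited proline lines are worth keeping as suppressed comparisons.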